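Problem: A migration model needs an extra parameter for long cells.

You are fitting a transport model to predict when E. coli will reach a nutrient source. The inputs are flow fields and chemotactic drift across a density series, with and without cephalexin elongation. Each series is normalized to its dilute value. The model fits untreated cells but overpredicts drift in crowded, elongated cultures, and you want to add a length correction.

Possible cause: The treatment can make cells aggregate much more strongly through Antigen 43. A fitted length correction would then absorb adhesion too. Dilute normalization cannot cancel this, because sticking depends on encounters, which become more frequent with crowding. Clumps might reduce drift, but the size and direction of the error are uncertain.

Test: Look for aggregates in treated and control samples at the top density after the full assay duration. Healthy swimming by single cells does not clear the culture.

Remedy: If Antigen 43 is responsible, collect both series again in Δflu cells. Before doing so, require that the untreated deletion matches its parent in chemotaxis and collective flow, and that treated mutants remain dispersed with normal motility.

Refit: Measure density at the imaging position and swimming speed v₀ at every density. Calculate drift/(motile fraction × v₀²), then divide by that condition's dilute result. Plot this against collective flow amplitude. If both lengths share a curve, flow strength may explain the density dependence without a separate length term.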